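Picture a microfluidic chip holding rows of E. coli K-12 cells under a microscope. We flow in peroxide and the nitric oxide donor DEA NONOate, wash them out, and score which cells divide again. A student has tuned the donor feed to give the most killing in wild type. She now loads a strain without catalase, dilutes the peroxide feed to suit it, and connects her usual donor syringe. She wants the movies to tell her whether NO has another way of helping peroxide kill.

She needs to dilute the second syringe as well. Ask yourselves what she optimized in wild type. She mostly optimized catalase inhibition, which takes a lot of NO. A second route, in which stalled respiration promotes iron reduction and Fenton damage, saturates with very little. Meanwhile, NO also protects cells, possibly by binding iron, although nobody has proved that mechanism. Take catalase away, and a generous dose can protect about as much as it harms. Her movies could show no difference while both processes are running.

In batch culture, the place to begin is 0.06 mM donor with 0.5 mM H2O2, a tenth of the 0.6 mM donor that works well in wild type. Those amounts apply to exponential cells treated for 45 minutes in pH 8 LB at 37 °C. Chips can lose gas, and donor breakdown depends on pH, so she should ideally find the weakest feed that halts oxygen consumption on the chip and work up about fivefold.

Next, she assigns channels to all combinations of 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM peroxide, shifted according to that calibration. Call the fraction of cells that resume dividing S. For each combination she computes I = log10[S(both) / (S(donor) × S(H2O2))] and plots it against donor dose. Below zero, NO sensitizes, and above zero, it protects. Look for a dip at low doses that climbs back toward zero or beyond.

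Then she loads two derivatives of her mutant. Losing the flavin reductase gene fre should almost erase the dip. Losing both ndh and nuo should heighten killing by peroxide alone and make the donor protective.

Only a grid with no sensitization anywhere lets her say that no further target is detectable. Remember, too, that our expectations come from one background and medium, with far more peroxide than cells are thought to meet naturally.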